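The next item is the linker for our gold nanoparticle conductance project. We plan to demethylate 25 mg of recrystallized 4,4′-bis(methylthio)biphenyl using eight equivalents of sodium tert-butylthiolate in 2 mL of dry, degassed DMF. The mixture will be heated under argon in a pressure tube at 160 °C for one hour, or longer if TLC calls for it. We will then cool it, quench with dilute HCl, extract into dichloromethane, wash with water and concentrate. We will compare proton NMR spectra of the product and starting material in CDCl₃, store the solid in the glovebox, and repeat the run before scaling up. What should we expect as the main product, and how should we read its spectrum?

We have about 0.10 mmol of substrate and four equivalents of thiolate per methyl group. Attack at methyl should release tert-butyl methyl sulfide and leave the aryl thiolate, so acidification should give biphenyl-4,4′-dithiol, about 22 mg at most. The second cleavage will be slower because the intermediate is already anionic, but excess reagent at 160 °C, with longer heating available, makes us fairly confident of completion.

The six-proton methyl singlet near 2.5 ppm should disappear, and a two-proton SH singlet should appear near 3.5 ppm against eight aromatic protons at roughly 7.3 to 7.5 ppm. The aromatic doublets will move little. A surviving methyl signal alongside SH and a less symmetrical aromatic pattern would suggest the half-cleaved compound.

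Our reference is recrystallized, though, while our product will be crude, so new peaks need not belong to the linker. DMF would appear near 2.88, 2.96 and 8.02 ppm, dichloromethane at 5.30, water near 1.56, and tert-butyl sulfur residues around 1.3 to 1.5. None should obscure the diagnostic signals.

The product also meets air during workup, and any disulfide oligomers would lack methyl signals too, or stay undissolved and escape the spectrum. Loss of methyl alone therefore cannot establish success. Still, the readily oxidized thiolate stays under argon until the acid quench, the neutral thiol oxidizes much more slowly, and storage is in the glovebox. Serious oxidation seems unlikely and should show itself as insoluble solid or a low SH integral, although exchange can also weaken that signal.

We will run the reaction and its repeat as planned. A solid that dissolves and shows a symmetrical aromatic pattern, no methyl singlet and an SH to aromatic ratio near 2:8 is one we can assign as the dithiol.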